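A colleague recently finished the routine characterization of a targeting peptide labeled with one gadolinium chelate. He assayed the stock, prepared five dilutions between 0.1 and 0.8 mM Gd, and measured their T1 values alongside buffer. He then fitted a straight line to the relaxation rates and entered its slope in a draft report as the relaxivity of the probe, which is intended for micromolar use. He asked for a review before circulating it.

That slope could overstate how well the dilute probe relaxes water. Peptide conjugates may self-associate, and slower tumbling can roughly double relaxivity between micromolar and millimolar levels without obviously bending a short calibration. The evidence is sparse, so he should check this compound directly.

He should cover about 0.02 to 2.5 mM, replicate the blank and lowest dilutions, and divide each sample's buffer-subtracted 1/T1 by its own Gd concentration. One number is justified only if those quotients agree within error. If they increase, the report should show them all and use the dilute plateau, if one appears.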